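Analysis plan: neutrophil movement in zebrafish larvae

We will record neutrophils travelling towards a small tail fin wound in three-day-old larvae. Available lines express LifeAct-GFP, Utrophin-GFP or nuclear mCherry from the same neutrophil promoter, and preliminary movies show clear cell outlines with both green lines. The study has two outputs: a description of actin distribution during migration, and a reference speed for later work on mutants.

Choosing the clearest established reporter is customary, but can conceal altered motility. In Drosophila pupal fat body with Lsp2-Gal4, LifeAct-GFP is preferred because it leaves speed without significant change, whereas Utrophin-GFP slows cells and the previously used GMA-GFP shifts speed despite normal-looking actin. That ranking may not transfer to fish. We will therefore track mCherry nuclei with and without each reporter, matching region and frame interval. Bias will be reporter speed divided by control speed, minus one, with confidence intervals across larvae. Adoption requires both small bias and normal actin dynamics.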